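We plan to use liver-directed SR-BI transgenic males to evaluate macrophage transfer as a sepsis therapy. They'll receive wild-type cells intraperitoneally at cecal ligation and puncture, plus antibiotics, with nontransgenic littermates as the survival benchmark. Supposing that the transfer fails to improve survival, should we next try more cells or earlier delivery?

Both options leave the recipient's liver taking extra cargo from the blood. When one organ overdraws a common supply, another can fail, and treating a third part of the body won't restore it.

In your recipients, the vulnerable organ is the adrenal. Although it scarcely expresses the transgene, it can lose nearly all its lipid, probably through diversion of HDL cholesterol, and underproduce corticosterone during sepsis. That could make useful cells seem ineffective.

Before adjusting the transfer or blaming innate immunity, compare adrenal lipid and septic corticosterone between genotypes, and run steroid and vehicle arms in both. Use subcutaneous 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg directly after surgery, then half doses daily for four days. Steroids may lower your littermate benchmark, so catching up with it proves little. Look for better survival in steroid-treated transgenics than in vehicle-treated transgenics.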